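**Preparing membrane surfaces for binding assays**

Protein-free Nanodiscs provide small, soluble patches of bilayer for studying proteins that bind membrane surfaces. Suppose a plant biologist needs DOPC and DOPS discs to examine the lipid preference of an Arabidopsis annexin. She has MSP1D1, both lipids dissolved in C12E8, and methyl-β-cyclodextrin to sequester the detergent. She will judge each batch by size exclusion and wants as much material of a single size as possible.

Bring the mixture to 30 °C before adding the cyclodextrin. After 5 minutes of prewarming, mix in one mole per mole of detergent, incubate for 10–15 minutes, and then chill for chromatography. Working on ice seems reasonable because both lipids remain fluid there, yet it produces fewer discs with a wider spread of sizes. The probable reason is that lipid exchange needs warmth to keep pace with rapid detergent capture. A long incubation at 20 °C offers no advantage. Look for a tall, narrow absorbance peak at 280 nm.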